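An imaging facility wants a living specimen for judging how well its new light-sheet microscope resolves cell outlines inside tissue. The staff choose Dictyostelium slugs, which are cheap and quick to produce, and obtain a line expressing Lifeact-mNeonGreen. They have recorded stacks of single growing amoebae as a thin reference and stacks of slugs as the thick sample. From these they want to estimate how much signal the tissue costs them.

Most people would divide slug brightness by amoeba brightness and attribute the drop to optics. Consider, though, what produces each reading. At fixed settings, background-subtracted intensity is I = F × T, where F represents working fluorophore and T is optical efficiency. Therefore:

I(slug) / I(amoeba) = [F(slug) / F(amoeba)] × [T(slug) / T(amoeba)].

This isolates optics only if F holds steady. In Dictyostelium, mNeonGreen with its C-terminus exposed can lose most of its fluorescence during development, so the microscope would be blamed for a failing label.

Rebuild the probe as mNeonGreen, linker, Lifeact, stop codon. If a cytoplasmic fill would serve, use Achilles alone.

The loss is not reported by every laboratory, so test it locally. With one vector, promoter and set of acquisition settings, image both Lifeact orientations and an Achilles fusion, which itself needs validating. Calculate the ratio above from medians, sampling both ends of roughly ten slugs each. At matched depths, the optical term approximately cancels between constructs. A ratio far below the Achilles value then points to the label.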